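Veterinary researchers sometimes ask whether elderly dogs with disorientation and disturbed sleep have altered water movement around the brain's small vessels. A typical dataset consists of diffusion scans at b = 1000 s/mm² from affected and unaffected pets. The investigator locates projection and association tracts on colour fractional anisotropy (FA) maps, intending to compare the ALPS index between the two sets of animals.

The index counts left–right diffusion whatever its source. Axons crossing in that direction therefore inflate it, even where a tract looks uniformly blue or green with unremarkable FA. Such axons tend to lift the middle eigenvalue, λ2, above the smallest, λ3. To expose them, turn the colour map black wherever λ2/λ3 exceeds about 1.8, and sample only the undarkened parts of each tract. This limit is unproven in dogs, so try it first on known crossings and coherent bundles. Give unmasked results as well, since true perivascular diffusion can also be excluded.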